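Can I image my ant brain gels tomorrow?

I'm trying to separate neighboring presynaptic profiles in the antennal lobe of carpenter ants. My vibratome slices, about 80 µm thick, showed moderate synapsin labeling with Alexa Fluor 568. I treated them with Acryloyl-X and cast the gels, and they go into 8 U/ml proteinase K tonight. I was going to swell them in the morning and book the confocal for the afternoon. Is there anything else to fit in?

Best answer: Push that booking back at least four days and repeat both antibody incubations. Casting and digestion cost fluorescence, and swelling dilutes what survives, so tomorrow's images could be faint. Digested tissue can still bind antibodies, and another round can brighten it considerably.

Rinse out the enzyme with PBS, reapply anti-synapsin at your original dilution and duration, wash, and give it secondary at 1:250 for two days at 4 °C. Then wash and swell. Support for this is only qualitative, so leave one sibling gel without the repeat and compare them using identical settings.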